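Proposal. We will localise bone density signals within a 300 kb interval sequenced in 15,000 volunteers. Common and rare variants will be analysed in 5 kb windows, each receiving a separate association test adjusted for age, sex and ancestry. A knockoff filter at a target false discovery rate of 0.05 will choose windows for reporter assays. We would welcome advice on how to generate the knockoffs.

Review. The choice depends on your score, which credits each candidate with whatever its correlated neighbours contribute. A manufactured control can cancel that unearned credit only by reproducing the correlations. Wherever it falls short, inert candidates outscore their controls more often than the error calculation allows.

For you, that would mean spending assays on windows that are merely linked to a bone density variant, while believing that only one in twenty is empty. Hidden Markov model knockoffs can exceed the target with marginal tests like yours, probably for this reason. The recommended 50 states do not prevent it, and your common variants are exposed along with the rare ones.

Please specify sequential regression knockoffs, which keep to the target in the same circumstances, although the support comes from simulation. Group tightly linked variants and interpret each group as a whole. Predict each dosage in turn from nearby correlated variants outside its group and the knockoffs already made for them, then add shuffled residuals. Build five sets jointly.

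Please also budget for validating this generator with your exact test. Confirm that correlations between groups survive when one variant is swapped for its knockoff. Then analyse several hundred traits with planted effects on your own genotypes, and require a mean false fraction of at most 0.05 before ordering constructs.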